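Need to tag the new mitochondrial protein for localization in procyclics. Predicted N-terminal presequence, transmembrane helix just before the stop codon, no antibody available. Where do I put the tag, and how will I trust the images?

Put a small tag, such as 3xHA or 3xMyc, on the C terminus after a short flexible linker. An N-terminal tag would probably block import or be cleaved off with the presequence. Tag the endogenous locus by PCR, using a pPOT-style template, since overexpression can cause mislocalization. This usually replaces the native 3' UTR, so expression may still shift.

The risk is that the tag disturbs insertion of that last helix, which is why I'd avoid starting with a fluorescent protein. If it does, move the epitope to a poorly conserved, predicted flexible region on the N-terminal side of the helix, well downstream of the presequence cleavage site. If the signal is just too weak, try more epitope copies or a modestly induced ectopic copy.

For imaging, label live cells with about 100 nM MitoTracker Red CMXRos for 20 to 30 minutes, wash, fix in 4% paraformaldehyde for 10 minutes, and permeabilize with 0.1 to 0.2% Triton X-100. Anti-mtHsp70 is a good alternative marker if membrane potential is compromised. Add DAPI, take z-stacks of two or three independent clones, and include untagged parentals and single-color controls at identical settings. You want signal following the branched mitochondrial network, even if it is patchy. A nuclear envelope ring suggests mistargeting to the ER.

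Back up the pictures with a western blot, looking for a band near the expected processed size, and a digitonin fractionation. At about 0.015% digitonin, the protein should pellet with mitochondrial markers, although other organelles pellet too. Ordinary fluorescence microscopy won't distinguish the two mitochondrial membranes, so use protease protection for that and carbonate extraction to test membrane integration.

The strongest evidence is that the tagged protein works. If the gene is essential, delete the untagged allele and check for normal growth. Otherwise, look for agreement between two tag positions. Check TrypTag before ordering primers, too, because a C-terminal fusion may already have been imaged.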